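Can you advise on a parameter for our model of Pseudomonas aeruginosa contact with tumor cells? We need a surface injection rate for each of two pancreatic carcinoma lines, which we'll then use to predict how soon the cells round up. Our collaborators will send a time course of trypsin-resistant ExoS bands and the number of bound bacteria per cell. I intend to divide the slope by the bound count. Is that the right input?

That gives accumulation of protected, cell-associated ExoS, which could include protein from internalized bacteria. Rat MTC and MTLn3 cells can bind equally yet differ several-fold in uptake and protected ExoS, so check your pair. Ask for separate internal and external counts, for example by two-color staining before and after permeabilization. Don't divide by uptake, because how much internal bacteria contribute is unresolved. Fit relative surface injection rates only if both lines stay essentially free of internal bacteria, with matching binding and viability. Otherwise, model protected ExoS and uptake as separate observations, leaving the route unspecified.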